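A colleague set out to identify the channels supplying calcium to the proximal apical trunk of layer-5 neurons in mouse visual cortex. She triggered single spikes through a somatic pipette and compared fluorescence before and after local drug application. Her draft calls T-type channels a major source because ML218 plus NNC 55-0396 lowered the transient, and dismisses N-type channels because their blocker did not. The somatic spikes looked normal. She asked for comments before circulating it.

Measure the spike in the imaged stretch of dendrite under each blocker before keeping either conclusion. Subtraction requires an unchanged local waveform, which a normal somatic spike does not guarantee.

At this location, the T-type mixture can lower the spike and so should reduce the opening of other calcium channels. Even losing a third of the signal would not establish substantial T-type influx. N-type channels, meanwhile, activate BK potassium channels. Blocking them can prolong the spike, letting in enough calcium by other routes to hide or outweigh the loss. Not every lab finds the same effects, so test both possibilities in these slices.

For the voltage recordings, fill cells with JPW1114 for 30 minutes and repatch with dye-free solution. Reproduce the original drug delivery, sample at 20 kHz, correct for bleaching and average roughly four trials. Plan on 8–10 cells. Millivolt calibration is unnecessary.

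Obtain matching calcium records with 2 mM Cal-520FF at about 20 kHz, in separate cells if needed. Differentiate a product-of-sigmoids fit to ΔF/F to locate the current's peak.

Next, compare spike heights. Align the peaks, take drug minus control, and assess the 0–0.5, 0.5–1 and 1–2.5 ms windows against prestimulus noise. Widening in the earliest window, ahead of peak calcium current, points to close BK coupling. L-type or SK block tends to act later.

Wherever calcium increases or early widening appears, repeat with 1 μM iberiotoxin already present. Compare 1 − (signal in both drugs)/(signal in iberiotoxin) with the original estimate. Opposite signs support coupling, and similar reductions suggest little BK distortion. Label the new value as belonging to a broadened spike.

Wherever the spike gets smaller, say that both spike and calcium fell, leave the share unresolved, and check with a chemically unrelated blocker.

Until then, the draft should give drug-sensitive fractions, acknowledge possible spike changes and drop the ranking. A channel's share requires both selective block and a preserved local spike.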